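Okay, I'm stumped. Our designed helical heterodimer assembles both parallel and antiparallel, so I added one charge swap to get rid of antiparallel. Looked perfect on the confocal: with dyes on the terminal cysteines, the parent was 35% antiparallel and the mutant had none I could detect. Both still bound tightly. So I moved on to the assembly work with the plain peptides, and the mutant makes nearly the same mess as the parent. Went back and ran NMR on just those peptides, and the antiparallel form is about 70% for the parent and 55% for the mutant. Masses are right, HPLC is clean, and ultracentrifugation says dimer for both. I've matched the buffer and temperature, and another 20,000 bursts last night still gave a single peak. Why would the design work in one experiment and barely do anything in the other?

My best bet is that the dyes are part of your design. Even on the termini, they sit together in one orientation and apart in the other, so stacking or charge interactions can favor parallel and make a weak mutation look like a complete knockout. Binding stays tight because the parallel form still holds the pair together.

Your parent keeps both forms but already shows the bias, at 35% antiparallel labeled versus 70% plain. By NMR, the swap only halves the odds of antiparallel, which is worth about 0.4 kcal/mol. If the effects simply added, that would leave the labeled mutant around 22% antiparallel, so seeing none suggests that the swapped residue also interacts with a dye.

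Alternatively, the confocal is missing antiparallel dimers, because dye contact quenches them or their low FRET merges with the donor-only signal. More bursts won't fix either. Concentration alone shouldn't change the ratio of two heterodimers.

First, reanalyze with looser burst selection, checking stoichiometry and lifetimes if you recorded them. Then run NMR on the labeled mutant pair under the same conditions as the plain one, if you can afford the material. If antiparallel disappears, the dyes shift the equilibrium, and if it persists, the confocal is missing it. The cheaper test is to relabel with differently charged dyes, ideally at outward-facing positions away from the swap, and see whether the populations move.

For the assembly work, trust the NMR. Reaching 95% parallel takes nearly 2 kcal/mol more, so try additional swaps or, if it's a coiled coil, a buried asparagine pair that matches only in parallel. Screen those unlabeled.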